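An antibody against von Willebrand factor, added while endothelial cells secrete it, pins that protein at its exit sites. Combined with an actin-disrupting drug, it makes many more secretory granules fuse with one another, probably because trapped cargo stalls membrane recovery. The drug, which does little alone, gets the credit.

Congo red in agar stains bacterial polysaccharide as colonies grow. At routine concentrations it can also inhibit mutants with fragile envelopes, whose thin growth then passes for poor polysaccharide production. In both cases, the label is present early enough to change what there is to see.

**Worked case**

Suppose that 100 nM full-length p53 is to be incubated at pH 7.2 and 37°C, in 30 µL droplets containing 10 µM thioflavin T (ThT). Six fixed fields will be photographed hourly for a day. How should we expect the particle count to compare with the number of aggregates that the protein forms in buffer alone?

Here too, staining overlaps with formation. A molecule that binds unfinished material can affect its next step, so even an untreated sample may give a shifted baseline.

ThT corresponds to the antibody and to Congo red, and assembling p53 to the emerging cargo and the growing colony. Those examples cannot tell us the direction, which is a fact about p53: 10 µM ThT suppresses its aggregation, probably by binding species as they assemble. Expect too few particles, making the protein seem more stable than it is.

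The dye need not be replaced or postponed, because 1 µM reveals individual aggregates without significant interference. Start there, and check by incubating reactions with 0, 0.5, 1, 5 and 10 µM. Equalise the dye at the endpoint, so that stronger staining cannot conceal inhibition, and compare counts, areas and intensities. Adopt the lowest concentration that gives live images and agrees with the reaction grown without dye.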